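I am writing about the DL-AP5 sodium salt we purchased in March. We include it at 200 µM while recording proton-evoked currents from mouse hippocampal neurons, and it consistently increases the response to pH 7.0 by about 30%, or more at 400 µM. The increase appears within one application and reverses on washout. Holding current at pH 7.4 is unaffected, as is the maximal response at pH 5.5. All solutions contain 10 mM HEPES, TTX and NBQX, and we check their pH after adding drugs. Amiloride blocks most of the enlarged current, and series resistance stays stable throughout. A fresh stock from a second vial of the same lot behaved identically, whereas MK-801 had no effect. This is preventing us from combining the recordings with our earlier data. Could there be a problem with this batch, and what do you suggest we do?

The batch is probably fine. The L-isomer in DL-AP5, like glutamate, directly potentiates ASIC1a at mildly acidic pH, which fits a rapid, reversible increase at pH 7.0 with an unchanged maximum. Your MK-801 result argues against NMDA receptor involvement.

For further recordings, use your earlier drug conditions, or 50 µM pure D-AP5 or 10 µM MK-801 if you need NMDA blockade. Do not assume a lower dose of DL-AP5 is inert. To confirm the cause, compare 400 µM DL-AP5 with 200 µM of each isomer on the same cells, matching pH within 0.02 units. I would expect an increase with DL-AP5 and L-AP5, but none with D-AP5.

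If that pattern does not hold, the next possibility is that AP5 or an impurity binds trace zinc, relieving tonic ASIC inhibition. Repeat the comparison with 10 µM TPEN throughout, keeping the response submaximal. If TPEN mimics the increase and AP5 adds nothing further, zinc is the likely explanation.

A second vial from the same lot cannot exclude contamination, so if doubt remains, compare it on the same cells with 200 µM DL-AP5 from an independent source. Equal potentiation points to the compound. If only the March lot is active, send the lot number and traces with a replacement request.

Analyze the existing pH 7.0 recordings with DL-AP5 separately rather than applying a correction factor, because the increase depends on each cell's pH sensitivity. The pH 5.5 peak amplitudes can reasonably be pooled if other conditions match.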